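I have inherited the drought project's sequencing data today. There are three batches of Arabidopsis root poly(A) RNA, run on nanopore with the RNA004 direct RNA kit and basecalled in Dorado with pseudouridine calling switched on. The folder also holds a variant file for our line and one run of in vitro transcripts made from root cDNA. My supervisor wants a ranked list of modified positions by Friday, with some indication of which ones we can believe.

My instinct is to confirm each call by looking for U read as C. But that signature belongs to RNA002, and RNA004 basecalling largely removes it. A fully modified position can show just a few percent mismatch, so even a 10% requirement could cost me my best sites. I won't penalise low mismatch. Nor will I count Cs as modified, since they could be variants or mismapped reads.

What I need is a measure of how often Dorado calls pseudouridine where there is none. The in vitro run supplies that, and without it my list would be provisional.

First I'll remove known variants and require 20 valid reads per site, meaning reads that match the reference and are classified as modified or canonical. Next I'll extract the reference 9-mer centred on each site, because the pore model spans nine bases. I'll process the in vitro RNA with the same model and thresholds to get each 9-mer's false-positive rate. Then I'll calculate:

Adjusted occupancy = modified reads / valid reads − false-positive rate.

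I'll keep sites reaching 20% and rank them by that value. Thin coverage, low-complexity sequence or another candidate within five bases earns an "uncertain" label. Positions with many Cs but little Dorado signal get tested separately.

Could chance fill my list? I'll calculate the binomial probability of passing at the control rate and multiply by the positions screened, remembering that this ignores systematic errors.

I'll compare the three batches, but they could share an artefact. High confidence needs independent support, such as chemical mapping of roots, although absence from a map wouldn't disprove a site.

The evidence for all this covers few contexts, all fully modified, and other labs report mixed results. I should check our leading sites with matched modified and unmodified oligos. For the README: recalibrate after any model change, and never use this on RNA002 runs.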